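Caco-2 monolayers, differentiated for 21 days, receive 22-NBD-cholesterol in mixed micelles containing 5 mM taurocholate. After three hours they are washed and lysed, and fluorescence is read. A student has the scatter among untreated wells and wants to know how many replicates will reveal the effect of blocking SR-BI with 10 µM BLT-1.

Lysate fluorescence sums all entry routes. Write it as F = R + P, where R depends on SR-BI and P does not. If BLT-1 blocks a fraction b of R, the fractional drop is d = bR/(R + P). For 80% power at 5% significance, each group needs about n = 16(s/d)² replicates, where s is the standard deviation relative to the vehicle mean.

The probe sets d. Here, expect NBD signal to stay near 100% of vehicle, so d approaches zero and no practical n suffices. For 21-methylpyrenyl-cholesterol, expect d above 0.6.

Therefore, pilot both probes at 5 µM, with and without BLT-1. Wash with 2 mM taurocholate, lyse in 0.5% SDS, and read against lysate standards at 330/400 nm for pyrene and 470/530 nm for NBD. Take d and s from the responsive tracer.

P need not be passive, since high-dose ezetimibe in Caco-2 cells and SR-BI deletion in mouse macrophages can lower NBD uptake. Laboratories disagree, so check carriers, ezetimibe and SR-BI or NPC1L1 knockdown before calling NBD a passive control.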